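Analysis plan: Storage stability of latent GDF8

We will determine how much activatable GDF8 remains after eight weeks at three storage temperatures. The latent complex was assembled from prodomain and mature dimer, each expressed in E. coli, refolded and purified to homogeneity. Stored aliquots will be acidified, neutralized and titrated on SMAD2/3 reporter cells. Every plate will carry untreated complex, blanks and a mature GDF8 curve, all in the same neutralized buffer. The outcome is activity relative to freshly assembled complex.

Luminescence arises when acid relieves prodomain inhibition and the ligand signals through SMAD2/3. In partly purified conditioned medium, acid may also activate host factors, which calls for counting only GASP1-blockable activity and checking it against a mock purification and protease activation. Our complex was built from pure, bacterially expressed components, so it carries no host TGFβ family ligands. We will therefore interpolate non-saturating responses directly on the GDF8 curve and multiply by the dilution factor. Each storage condition will be reported in mature GDF8 equivalents and as a percentage of fresh complex.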